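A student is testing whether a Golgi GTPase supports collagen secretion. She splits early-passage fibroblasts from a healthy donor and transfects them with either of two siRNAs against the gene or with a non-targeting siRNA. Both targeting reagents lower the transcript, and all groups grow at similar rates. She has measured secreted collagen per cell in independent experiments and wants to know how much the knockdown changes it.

Question 1: What would most people calculate first?

They would divide knockdown secretion by non-targeting control secretion.

Question 2: When does such a ratio hide an existing defect?

It can when the control's gene has already been engineered, as in promoter replacement. Those cells may be impaired despite normal growth and mRNA, so wild-type and native-promoter add-back comparisons are needed.

Question 3: How should she proceed?

Her controls are donor cells with both alleles under native regulation, so the usual ratio stands. She should report it for each siRNA with a confidence interval.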